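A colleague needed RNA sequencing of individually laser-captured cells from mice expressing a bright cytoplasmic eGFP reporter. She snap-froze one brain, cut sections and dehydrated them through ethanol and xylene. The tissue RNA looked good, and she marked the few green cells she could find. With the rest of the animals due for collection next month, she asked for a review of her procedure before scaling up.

Sequencing those few cells could pass off the brightest minority as the whole population. Soluble eGFP usually fluoresces weakly in plain fresh-frozen sections. Paraformaldehyde would retain the signal, but even moderate fixation reduces RNA yield and quality.

The change that matters is to give the unfixed brain sucrose before freezing it. Bright cells then stay identifiable through dehydration, and an RNA integrity number (RIN) above 8 is achievable.

1. Perfuse with 20 ml of phosphate-buffered saline (PBS), followed by 20 ml of 20% sucrose in PBS.
2. Refrigerate the brain overnight in 30% sucrose in PBS.
3. Freeze in −40 °C isopentane and store at −80 °C for one day to six months.
4. Cut 8-µm sections onto glass at −25 °C. Hold them at −80 °C for no more than two days.
5. Transfer directly into 70% ethanol, then 95%, 100% and 100%, for one minute each. Follow with two five-minute xylene baths.
6. Vacuum-dry for at least an hour, then capture within three hours under controlled humidity.
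7. Work at 20× with an infrared spot of about 7.5 µm, tuning power and pulses per slide. Lyse the cells and freeze the lysate after each session.
8. Pool about 400 cells per sample for column extraction and ultra-low-input poly(A) libraries. No crosslink reversal is needed.

The evidence comes from one laboratory and one reporter line, so she should first check visibility on a fully dried slide and measure RIN in the leftover tissue. Fixation or rapid immunolabelling is worth considering only if that pilot fails. It needs a new brain, since the procedure does not cover tissue already frozen without sucrose.

After sequencing, she should compare housekeeping-normalized cell markers with whole tissue. Neighbouring processes get captured too, so key genes need confirmation by in situ hybridization.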